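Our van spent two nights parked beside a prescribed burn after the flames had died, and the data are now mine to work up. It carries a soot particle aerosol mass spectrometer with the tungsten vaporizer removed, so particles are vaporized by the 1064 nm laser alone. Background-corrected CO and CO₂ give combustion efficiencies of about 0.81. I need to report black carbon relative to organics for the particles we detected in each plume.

An efficiency of 0.81 means organic-rich smoldering smoke was entering that laser. The beam probably chars organics, with or without the tungsten, so totaling every cluster could inflate black carbon around tenfold. I'll stop at C₄⁺, since C₅⁺ is the worst offender. My calculation is the nitrate-equivalent C₁⁺–C₄⁺ signal divided by both collection efficiency and a relative ionization efficiency calibrated on those ions. Organics will come from the same spectra. The cutoff is unproven in this configuration, so I'll request thermal-optical filters, remembering that they also collect particles our laser misses.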